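The coat protein PP7 stays on its RNA hairpin for only a few seconds in living cells, despite binding tightly in a tube. Nobody knows why. Images taken every fifteen seconds miss most visits. More generally, an affinity says little about timing, and a brief event can finish while nobody is looking.

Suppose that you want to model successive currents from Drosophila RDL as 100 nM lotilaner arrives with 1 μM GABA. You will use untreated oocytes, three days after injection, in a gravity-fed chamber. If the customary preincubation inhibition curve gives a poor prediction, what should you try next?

Preincubation, like the gap between images, is unwatched time, though the mechanisms need not be related. Refining that curve would still overstate early block, and here it gets the direction wrong. On limited evidence, lotilaner raises the first peak to about 130% of control before later peaks settle near 70%. Faster recording alone won't reveal this, because GABA must be present at first contact.

1. Take a cell that has never met the drug.
2. Give five 30-second GABA pulses, one per minute.
3. Apply lotilaner and GABA simultaneously for two to five more.
4. Divide each peak and end current by its counterpart in the last control pulse, without averaging pulses.
5. Repeat in fresh cells with fipronil, which should reduce even the first peak.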